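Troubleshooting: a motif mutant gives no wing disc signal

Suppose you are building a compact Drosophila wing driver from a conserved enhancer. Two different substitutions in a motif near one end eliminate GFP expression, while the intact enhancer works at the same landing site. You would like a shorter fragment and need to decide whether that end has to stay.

Test the shorter fragment directly. In a mouse limb enhancer, substitutions can abolish reporter activity that survives removal of the whole region, and your fly enhancer could behave similarly. Make two nested truncations past the motif, since a few dozen bases can affect strength. Compare them with the intact enhancer and both mutants at your landing site.

If the truncations also lose signal, retain the end. Activating input is supported, though it may include other deleted sites.

If a truncation works, suspect first that the mutated patch was disabling the remainder. To investigate, invert the patch with and without a substitution, using two sets of breakpoints. Rescue with an active unmutated inversion demonstrates dependence on arrangement.

Before ruling out an activator, especially without rescue, mutate adjacent sites alone and with the substitution. If GFP increases or returns, follow up a possible repressor that the motif normally opposes. Claims about the native gene require editing its own enhancer.

For the driver, choose the shortest fragment that gives adequate, correctly placed wing expression.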